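A cytometrist would naturally assume that an antibody which recognises a receptor variant on donor cells will recognise it on an engineered line. With MEM154 and the V variant of CD16A, the line may barely stain and be assigned the wrong variant, probably because it carries much less receptor.

A biochemist meets something similar with two complexes that tether membranes. Vesicles containing a trace of the lipid PI3P serve HOPS well, but CORVET needs far more, along with suitable surrounding lipids. Conditions proven on the easier subject turn a difference of degree into an apparent difference of kind.

Exercise.

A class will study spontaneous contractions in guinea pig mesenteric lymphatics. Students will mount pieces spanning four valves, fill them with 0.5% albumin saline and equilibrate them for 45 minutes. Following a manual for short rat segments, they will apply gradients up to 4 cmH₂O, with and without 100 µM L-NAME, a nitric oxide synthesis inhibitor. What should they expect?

Solution. The strength of the test has been carried over while its subject has changed. Wherever that happens, a working system may never be pushed far enough to register. Short rat segments stand where the donor cells and HOPS stood, and the long pieces may behave like the engineered line or CORVET. Flat traces are therefore plausible, and students might wrongly credit them to the species.

The suspicion comes from rat mesentery, where healthy segments with three or four valves rarely slow at these gradients, probably because added resistance lowers shear. Most two-valve segments slow, and so do most long ones with 1 mM L-arginine in the lumen. Guinea pig vessels may differ, so compare short, long and supplemented long pieces before the class, and adopt a preparation that responds. Use separate, unsupplemented, responsive vessels for L-NAME, since arginine competes with it and often preserves inhibition at 100 µM.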